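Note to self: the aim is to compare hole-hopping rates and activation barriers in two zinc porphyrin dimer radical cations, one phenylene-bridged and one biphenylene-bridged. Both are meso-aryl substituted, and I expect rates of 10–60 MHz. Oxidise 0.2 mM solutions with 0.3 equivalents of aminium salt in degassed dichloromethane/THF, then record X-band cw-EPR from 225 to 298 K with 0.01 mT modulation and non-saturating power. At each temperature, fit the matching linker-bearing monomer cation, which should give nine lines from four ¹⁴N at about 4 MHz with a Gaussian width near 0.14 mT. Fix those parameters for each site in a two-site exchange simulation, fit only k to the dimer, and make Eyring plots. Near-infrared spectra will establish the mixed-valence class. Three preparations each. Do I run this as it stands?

We first need the hopping to fall where the spectrum responds to it. Four nitrogens at 4 MHz give an rms frequency difference between sites of about 9 MHz, or 6 × 10⁷ rad/s. Taking your rates as 1 to 6 × 10⁷ s⁻¹, we are in intermediate exchange, as we want, and 0.01 mT modulation is too small to distort the lines.

Could holes jump between molecules instead? With about 0.14 mM neutral dimer and a typical diffusion limit of 10¹⁰ M⁻¹ s⁻¹, that happens at most at 1.4 × 10⁶ s⁻¹, and more slowly in the cold, where hopping should also be slowest. We can let that go. Double oxidation is less negligible. Independent sites at 0.3 equivalents would put 15% of the holes in dications. Repulsion should lower that, but we do not know by how much.

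Next, is the monomer width really transferable? The 0.14 mT, or 3.9 MHz, probably comes largely from unresolved proton couplings, including those of the meso-aryl groups. Hopping averages these just as it averages the nitrogens, so that width could fall by up to √2, to 2.8 MHz. A fixed Gaussian convolution cannot narrow. The 1.1 MHz discrepancy competes with the exchange broadening that tells us k, which at our fastest rate is roughly 1 MHz in half-width. For the discrepancy to be harmless, most of the width would have to come from something other than hyperfine coupling, and nothing here shows that.

With only k free, the fit would have to absorb this error, and by a different amount at each temperature. That risks biasing both the Eyring slopes and the comparison between bridges. Three preparations would reproduce the bias, and the near-infrared spectra would not reveal it.

So we record the spectra as planned but change the model. We represent the unresolved protons as explicit couplings on each site, constrained by monomer ENDOR, let them exchange with the nitrogens, and fix only the residual width. We also run each dimer once at 0.1 equivalents, and adopt that loading if k shifts. I am confident that the protons belong in the exchange model, though less sure how far they will move the barriers.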